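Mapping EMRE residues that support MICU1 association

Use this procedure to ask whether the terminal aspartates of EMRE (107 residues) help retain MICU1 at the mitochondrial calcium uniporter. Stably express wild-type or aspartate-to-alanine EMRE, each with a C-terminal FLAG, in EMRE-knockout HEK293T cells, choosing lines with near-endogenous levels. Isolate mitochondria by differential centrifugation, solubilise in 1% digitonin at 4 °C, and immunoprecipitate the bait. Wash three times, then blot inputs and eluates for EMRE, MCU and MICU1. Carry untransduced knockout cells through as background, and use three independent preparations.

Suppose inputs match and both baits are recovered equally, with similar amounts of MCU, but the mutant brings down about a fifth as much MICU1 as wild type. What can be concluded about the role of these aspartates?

I'll follow MICU1 from the cell to the band. It starts in the intermembrane space, where it could be degraded if poorly anchored, or escape through outer membranes broken during isolation. It could then stay in the insoluble pellet after digitonin. Any of these losses would have to remove about 80% specifically from the mutant, and matched solubilised inputs exclude that. At capture, equal bait and similar MCU tell me that mutant EMRE keeps its tag, reaches the beads and assembles with the channel.

Next come the washes, where loosely held MICU1 leaves in the discarded buffer. A modest increase in dissociation rate could become a fivefold difference in the eluate, so mutant channels might carry more MICU1 in intact mitochondria than the blot suggests. But faster loss under identical washing is itself weaker retention, which is the question being asked. Elution and transfer should then treat the same MICU1 protein alike in both samples.

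What holds the fifth that remains? FLAG is DYKDDDDK, so it puts five aspartates right beside the acidic tail that was neutralised, and it could partly substitute for that tail. This would have made an unchanged MICU1 signal hard to interpret. Here, though, both baits carry the tag and a large difference survives, so any substitution has more likely reduced the effect than created it. The remainder could also reflect MICU1 contacting MCU directly.

I would conclude that the terminal aspartates help retain MICU1 in the uniporter complex and are largely dispensable for EMRE's association with MCU. An electrostatic contact with a basic surface of MICU1 is plausible, although co-immunoprecipitation doesn't establish direct binding. The fivefold drop describes recovery under these conditions, so I wouldn't treat it as an affinity ratio or take the residual fifth as the amount an untagged mutant would retain.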